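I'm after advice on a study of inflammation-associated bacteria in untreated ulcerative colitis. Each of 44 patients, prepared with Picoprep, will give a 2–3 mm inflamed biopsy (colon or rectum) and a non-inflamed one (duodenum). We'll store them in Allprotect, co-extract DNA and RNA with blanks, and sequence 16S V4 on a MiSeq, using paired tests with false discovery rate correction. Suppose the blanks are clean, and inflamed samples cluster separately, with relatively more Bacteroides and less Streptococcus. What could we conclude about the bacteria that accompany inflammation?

Every inflamed sample comes from the large bowel and every non-inflamed sample from the duodenum, so inflammation and location are completely confounded. These sites differ greatly even in healthy people. The duodenum has a sparse community rich in oral-type organisms such as Streptococcus, whereas the colon has a dense anaerobic community in which Bacteroides is prominent. Your result is therefore just what you would expect with no inflammation at all.

Pairing removes differences between patients, clean blanks argue against reagent contamination, and false discovery rate correction handles multiple testing. None of them separates site from inflammation, and no statistical adjustment can when the two coincide exactly.

Instead, take inflamed and nearby uninflamed colonic biopsies from patients with a clear disease margin, confirming their status histologically. Add segment-matched biopsies from controls without colitis who had the same bowel preparation.

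As designed, the study would show that colorectal and duodenal communities differ in these patients, but it could not tell you which bacteria accompany inflammation.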